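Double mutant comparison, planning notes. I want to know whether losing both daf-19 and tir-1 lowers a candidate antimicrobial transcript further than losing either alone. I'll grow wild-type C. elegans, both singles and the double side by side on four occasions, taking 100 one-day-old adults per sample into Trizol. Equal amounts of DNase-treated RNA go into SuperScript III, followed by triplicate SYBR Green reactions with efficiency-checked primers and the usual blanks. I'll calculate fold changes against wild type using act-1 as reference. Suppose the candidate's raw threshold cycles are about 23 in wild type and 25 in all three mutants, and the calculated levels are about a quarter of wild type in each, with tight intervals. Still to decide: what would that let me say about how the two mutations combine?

Let's start by drawing what independent effects would look like. If each mutation leaves a quarter of the transcript regardless of the other, we multiply and expect a sixteenth in the double. That means a threshold cycle near 27. We see 25, fourfold more transcript than predicted, so we need to ask whether anything could have hidden those two cycles.

Could we have hit the assay's floor? Three identical values might reflect genomic DNA or primer dimers, but that background would have to supply most of the signal at cycle 25. With DNase treatment, clean blanks and efficiency-checked primers, that is unlikely, and 27 is comfortably measurable.

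Could act-1 be misleading us? To hide the expected drop, it would have to fall about fourfold specifically in the double. But we loaded equal RNA, and the raw two-cycle shift already gives a quarter. Normalisation changes essentially nothing, so the reference is behaving.

We might also wonder about development, since daf-19 loss promotes dauer formation. Dauers mixed into a sample could distort expression considerably, but we are collecting one-day-old adults. A history of dauer passage would have to offset a fourfold drop almost exactly in the double, while the daf-19 single shares that tendency. That is an unlikely explanation.

So we can say that losing both genes lowers this transcript no further than losing either, within our intervals, and that the effects are less than multiplicative. We should report the double against each single, along with the genotype interaction on the delta-Ct scale. Provided the alleles are nulls, this supports both genes being needed for the same regulatory input, accounting for roughly three quarters of expression under these conditions. It doesn't order the genes or show direct interaction, because a single pathway and two jointly required inputs would give the same pattern.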